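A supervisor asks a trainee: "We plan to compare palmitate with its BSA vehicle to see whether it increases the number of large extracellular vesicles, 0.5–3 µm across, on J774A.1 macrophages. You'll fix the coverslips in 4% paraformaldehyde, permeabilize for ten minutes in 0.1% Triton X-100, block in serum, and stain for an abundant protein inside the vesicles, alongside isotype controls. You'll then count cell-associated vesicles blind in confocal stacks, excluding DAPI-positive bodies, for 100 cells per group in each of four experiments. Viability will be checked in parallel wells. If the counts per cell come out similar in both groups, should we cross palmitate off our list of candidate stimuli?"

Similar counts would argue against palmitate only if the vesicles present on living cells survive to be counted. Much of the design is reassuring. The BSA vehicle controls for the carrier, blinding limits scoring bias, and DAPI exclusion together with the viability check reduces confusion with material from dying cells. Confocal stacks can resolve objects of this size, and four experiments should reveal a large, consistent increase.

My concern is the processing. Paraformaldehyde crosslinks proteins but fixes lipids poorly, and Triton then dissolves membranes. A cell withstands this because its dense protein network and cytoskeleton hold it together. A large vesicle with little internal scaffolding may collapse, lose its contents or detach during ten minutes in detergent and the subsequent washes. An abundant marker helps only if it stays behind in a recognizable object. Some protein-rich vesicles will fix well, but I don't know that these do, and nothing in the plan tests it.

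Treating both groups identically doesn't solve this. If processing removes most of the fragile vesicles, both groups could fall to the same background of resistant particles and cell protrusions, even if palmitate had caused a real increase. The isotype controls report nonspecific staining and would look perfectly clean in that situation. Counting more cells would only make the misleading result more precise.

So I wouldn't cross palmitate off on that result, because vesicle loss leaves a real risk of a false negative. I would first image palmitate-treated and vehicle-treated cells live with a membrane dye, then follow the same fields through fixation, Triton and staining. If the vesicles persist and stain, similar counts would be reasonable grounds to drop palmitate at this dose and exposure time. If they disappear, we should make the comparison using live counts.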